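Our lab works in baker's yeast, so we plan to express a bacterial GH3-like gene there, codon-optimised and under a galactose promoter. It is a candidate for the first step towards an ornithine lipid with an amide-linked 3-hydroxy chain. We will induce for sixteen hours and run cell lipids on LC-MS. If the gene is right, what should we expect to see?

Best answer. Codon bias would be most people's first thought, but you have already dealt with it.

You are, though, counting on another organism's metabolism to feed your enzyme, and a well-made protein produces nothing if its substrate is out of reach. In living E. coli, an active GH3-like enzyme can leave no detectable product, probably because free fatty acid is scarce. Yeast also channels fatty acids into acyl-CoA, so I would suspect, without knowing, that you could get a blank from the right gene.

Check by screening crude lysate first. Borrow the E. coli conditions: pH 8, 5–10 mM ATP, 10 mM MgCl₂, ornithine and fatty acid sonicated with Triton X-100, for 30–60 minutes at 30°C. Run palmitate and the hydroxy acid separately, because the latter can give a far weaker signal despite matching the mature lipid. With palmitate, an active enzyme should give [M+H]⁺ 371.327, absent from empty-vector extract and much reduced without ATP.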